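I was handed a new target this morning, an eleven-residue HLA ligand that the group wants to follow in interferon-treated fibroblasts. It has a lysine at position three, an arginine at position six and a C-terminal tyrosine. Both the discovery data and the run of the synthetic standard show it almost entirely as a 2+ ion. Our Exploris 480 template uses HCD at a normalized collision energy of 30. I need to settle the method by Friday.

My first question is whether anything argues against the template. The tyrosine catches my eye, since this is no tryptic peptide, but the better guide is whether charge exceeds the number of Arg, Lys and His residues. When it does, a loosely held proton probably makes the backbone fragile. For a short 3+ ion with only two such residues, I would try the mid-teens, perhaps ten units under the 2+. I would not edge upward to secure five fragments, because they can already be plentiful there.

So I count, ignoring the N-terminal amine. The lysine and arginine make two, even though both are internal. My ion carries two charges, so each proton has a basic side chain available, and the reason for going low is absent.

I will keep 30. I will record the standard's reference spectrum at that energy, check for five good fragments of at least three residues, and queue the samples. Counting cannot prove that 30 is the exact optimum, so I can sweep the energy later if sensitivity falls short.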